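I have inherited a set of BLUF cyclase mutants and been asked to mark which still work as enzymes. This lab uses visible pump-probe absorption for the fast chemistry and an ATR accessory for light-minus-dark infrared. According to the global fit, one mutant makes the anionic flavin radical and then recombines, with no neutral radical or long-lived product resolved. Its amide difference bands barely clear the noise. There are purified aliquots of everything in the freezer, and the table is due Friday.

The usual move would be to count two negative spectra as agreement that the enzyme is dead, but each can miss function for its own reason. Probing in the visible still gives me yield per excitation. Under steady light, occupancy is f = k/(k + 1/τ), where k is quantum yield times excitation rate and τ is the lit-state lifetime. If τ is seconds, a yield below my noise could activate plenty of protein. ATR still involves a subtraction, so molecules that are lit-like in darkness disappear from it.

What I need most, then, is turnover. I will run every mutant and wild type through an ATP series, both under a steady blue LED and in darkness, and fit v = kcat[E][S]/(KM + [S]). I will list both constants and their ratio, since near-normal efficiency can conceal slower turnover. A raised absolute dark rate would suggest pre-activation.

I will also record absorption with the LED on. A slight flavin red shift would be encouraging, although that clue rests on little evidence. For now, this mutant's entry reads "activity not yet measured."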